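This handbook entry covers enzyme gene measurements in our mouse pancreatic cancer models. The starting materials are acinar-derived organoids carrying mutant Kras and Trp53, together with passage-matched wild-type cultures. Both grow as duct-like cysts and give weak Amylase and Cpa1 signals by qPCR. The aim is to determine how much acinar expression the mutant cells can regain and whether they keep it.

1. Start both genotypes at low passage. Recovery weakens with passaging, which could be mistaken for an effect of the mutations.

2. Prepare the base without EGF. Supplement Advanced DMEM/F12 with B-27, HEPES, GlutaMAX, N-acetylcysteine (1 mM), nicotinamide (1 mM), CHIR-99021 (4 µM), DAPT (5 µM), CP-673451 (0.25 µM), and JNK-IN-8, IDE1, DMH1 and tofacitinib (2 µM each). Take particular care to include nicotinamide.

3. Add dexamethasone (10 µM) and picropodophyllin (0.2 µM) when feeding on days 0 and 2. Both help launch the acinar program, so neither should be saved for later.

4. **Remove both drugs on day 4 with a full medium exchange, and feed base again on day 6.** This is the critical step. Although dexamethasone is known for promoting acinar differentiation, late exposure depresses Amylase and Cpa1. Late picropodophyllin depresses at least Amylase. Leaving them in can understate a line's capacity to recover.

5. Include wells given only base and wells given both drugs throughout. The timing rests on limited evidence and needs confirming in each line.

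6. Extract RNA on days 0, 4 and 8. Check Fkbp5, Tsc22d3 and Sgk1 at the middle point, so that inactive steroid is not mistaken for an inability to redifferentiate.

7. Score recovery by the late increase in Amylase and Cpa1. Lower Krt19 and Mki67 are insufficient evidence, because uninterrupted dosing produces those too.

8. If you alter the base, restore each drug separately for days 4–8 in extra wells. The fold gain from withdrawal is 2^(ΔCt of add-back − ΔCt of pulse), with ΔCt defined as target minus reference Ct. A result above one favors removal.

9. Keep spare wells for later sampling. Wild-type recovery is partial, and mutant recovery is only transient, so a good day 8 value does not demonstrate lasting reversion.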